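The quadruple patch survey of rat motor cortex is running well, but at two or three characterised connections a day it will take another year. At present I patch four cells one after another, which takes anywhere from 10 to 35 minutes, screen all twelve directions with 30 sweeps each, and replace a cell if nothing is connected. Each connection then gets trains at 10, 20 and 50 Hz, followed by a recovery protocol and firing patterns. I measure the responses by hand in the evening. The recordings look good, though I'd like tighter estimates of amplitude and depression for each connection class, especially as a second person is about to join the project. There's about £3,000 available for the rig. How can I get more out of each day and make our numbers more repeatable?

Put the money into automated pressure control and pipette cleaning. A homemade valve system should fit your budget, and lets you position all four pipettes first, then seal in quick succession. Cleaning with 2% Tergazyme and an ACSF rinse makes replacing cells much faster.

Screen with 10 to 15 sweeps of short trains and live averaging, extending only ambiguous directions. Check against your existing recordings that weak connections survive this shortcut. Add recovery pulses to the trains and interleave frequencies, with about 20 repeats each, 10 to 15 seconds apart.

Your variable patching time may add scatter, since presynaptic dialysis can enlarge EPSPs and deepen depression over 20 to 30 minutes at layer 5A pyramidal to fast-spiking synapses. Your connections may differ, so follow a few pairs per class for 50 minutes. Log every break-in and characterise drifting classes at matched times from presynaptic break-in, keeping early and plateau values separate.

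Agree on temperature, calcium and access limits, and replace hand measurement with one shared script. Spread each class across animals, and log the operator.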